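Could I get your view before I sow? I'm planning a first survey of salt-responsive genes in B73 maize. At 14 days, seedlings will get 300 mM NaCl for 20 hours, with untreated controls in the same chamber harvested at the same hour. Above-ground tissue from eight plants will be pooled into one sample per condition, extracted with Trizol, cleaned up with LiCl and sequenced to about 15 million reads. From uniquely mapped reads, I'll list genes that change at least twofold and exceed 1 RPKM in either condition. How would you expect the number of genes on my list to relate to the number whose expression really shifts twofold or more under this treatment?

Following the transcripts from plant to list, the first concern is that chance differences between your two pools could pass for salt responses. However, B73 is inbred, pooling eight plants cuts individual variation nearly threefold, and matched harvests remove time-of-day effects. Chance would need to produce thousands of twofold differences to rival what 300 mM NaCl is likely to cause, which is improbable.

Trizol and LiCl retain mRNA well, and the small RNAs left behind matter little here. At counting, a 2 kb transcript at 1 RPKM gives roughly 25 reads, so sampling noise will push perhaps a few percent of unchanged genes near that floor past twofold. Genes truly close to twofold will cross in both directions, probably with a modest net gain. Against that, you lose responders below 1 RPKM and near-identical duplicates whose reads map ambiguously, although most maize paralogues are distinguishable.

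I would expect a list of roughly a few thousand genes, close to the true number among adequately expressed genes and perhaps slightly above it. It will probably fall somewhat short of the genome-wide total because faint transcripts are excluded. Go ahead and sow, treating weakly expressed and borderline entries as provisional.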